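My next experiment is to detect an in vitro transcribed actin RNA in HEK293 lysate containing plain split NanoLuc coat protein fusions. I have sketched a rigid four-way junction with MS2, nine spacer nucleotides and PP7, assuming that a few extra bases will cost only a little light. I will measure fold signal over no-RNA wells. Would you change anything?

I would shorten the spacer to three. Extra bases do not cost light gradually: in this scaffold in lysate, three is bright, eleven gives nothing and twenty-one regains some signal. You cannot safely estimate nine from distance, so keeping it would mean screening it against other lengths.

The ready-made choice is M-3-P, the 69-nucleotide rigid tag with a three-nucleotide spacer. Leave MS2 ahead of PP7, as the opposite order is dark. Attach SmBiT to the MS2 coat protein and LgBiT to the PP7 coat protein, and titrate RNA to avoid signal-lowering excess. Put M-3-P on your transcript.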